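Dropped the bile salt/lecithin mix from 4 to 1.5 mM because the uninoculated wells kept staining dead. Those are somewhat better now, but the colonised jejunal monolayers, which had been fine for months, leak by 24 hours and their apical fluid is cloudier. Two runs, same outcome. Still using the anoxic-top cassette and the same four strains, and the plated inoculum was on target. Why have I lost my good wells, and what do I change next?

The 4 mM bile was probably holding your bacteria in check. At 1.5 mM, the same inoculum can grow much further, which fits the cloudiness, and the resulting acid and other products damage the barrier. The bacteria were probably also protecting the cells from bile, though how is unclear. With an anoxic top, bile alone and commensals alone can each wreck a monolayer that stays intact with both, so dead sterile wells don't mean the dose is wrong for colonised ones.

Next, go back to 4 mM with your original lecithin ratio and inoculum. Run it once beside 1.5 mM, with sterile wells at each bile level. Measure TEER, apical pH and CFU at about 6 and 24 hours, counting strains separately if possible, since one bile-sensitive member may have taken over. Finish with a live/dead stain.

Judge the colonised wells against sterile, bile-free wells in the cassette. Keep the bile-only wells for interpretation, but don't require them to survive. Include sterile 0 and 4 mM wells in air too, to see whether anoxia or the apical medium contributes.

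Higher counts and lower pH at 1.5 mM, with rescue at 4 mM, would support overgrowth. If 4 mM now fails too, suspect contamination or the new bile preparation, and streak out the cloudy fluid.

If your experiment needs living bile-only wells, try 2.5 to 3 mM bile salts with proportionally more lecithin, which softens their toxicity, and recheck the counts. If that overgrows, cut the inoculum tenfold and a hundredfold, or reduce just the dominant strain. If smaller inocula reach the same final density, cut the apical sugar or exchange the fluid midway with prereduced medium.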